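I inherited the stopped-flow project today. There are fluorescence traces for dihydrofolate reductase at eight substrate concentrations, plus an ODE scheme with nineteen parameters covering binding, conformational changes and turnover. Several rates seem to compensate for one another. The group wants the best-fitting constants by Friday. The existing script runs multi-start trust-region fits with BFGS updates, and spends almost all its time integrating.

I should take steps in the plane of the gradient g and Newton direction −B⁺g, minimizing the local quadratic there inside the radius. Solving in all nineteen dimensions tempts me because it costs practically nothing extra. But B is only BFGS's estimate, and following its mistakes more faithfully is probably why exact solvers usually succeed less often per gradient evaluation.

Others have had mixed outcomes, so I'll give both solvers the same starts. I'll compare how many land within two negative log-likelihood units of the best overall, and the gradient evaluations spent. A clear exact-solver win would change my mind.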